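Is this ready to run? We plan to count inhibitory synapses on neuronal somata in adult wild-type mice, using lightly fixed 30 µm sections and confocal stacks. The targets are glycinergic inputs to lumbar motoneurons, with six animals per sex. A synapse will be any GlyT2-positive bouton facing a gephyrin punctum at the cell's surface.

Best answer: You are letting one marker decide what exists, which shrinks a count whenever some true cases lack that marker.

That can happen on neocortical pyramidal somata, where roughly 20–35% of inhibitory synapses may show no gephyrin, and requiring it favours large boutons. Findings differ between labs, so people counting those should check against GABA-A receptors or ultrastructure and score gephyrin separately.

Your synapses, however, are spinal and glycinergic. Gephyrin binds the glycine receptor's β subunit and is what holds the receptors opposite the terminal. The marker is therefore required to build the very thing you are counting. Run the plan as written, counting GlyT2–gephyrin pairs on each soma and comparing animal means.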